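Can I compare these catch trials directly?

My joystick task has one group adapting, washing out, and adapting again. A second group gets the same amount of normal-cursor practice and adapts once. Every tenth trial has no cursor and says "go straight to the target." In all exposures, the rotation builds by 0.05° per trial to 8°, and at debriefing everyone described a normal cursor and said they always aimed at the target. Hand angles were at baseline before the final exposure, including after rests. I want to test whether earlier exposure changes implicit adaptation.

A hasty correction for aiming would subtract something your participants never did. You can compare the catch trials as they are.

Such trials become misleading when people use a deliberate strategy and must drop it on cue. Some of it can carry over, so the measured difference equals roughly the implicit difference plus a fraction of the aiming difference. After a large, abrupt rotation, returning participants recall their strategy quickly, and that carryover can pass for implicit savings.

Your rotation crept up to only 8°, went unnoticed, and left everyone aiming at the target. With no strategy to drop, the aiming term vanishes. You have no reason to rerun this with aim reports or clamped feedback, and asking for reports could even encourage aiming.

Here is the ordinary analysis.

1. Express each catch-trial direction relative to its target, with positive values opposing the rotation, and subtract that person's baseline bias.

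2. Choose early and late windows before looking at group differences. Use the same trial numbers in both groups so that the rotation sizes match.

3. Average within each person and window. Compare the experienced group's second exposure with the other group's only exposure, using two-sided tests and confidence intervals.

4. Use a cluster permutation test if you also want to compare the full time courses.

The between-group comparison is the one that answers your question. Normal feedback can itself reduce subsequent adaptation, and you have already matched that practice. Leftover adaptation can also imitate savings, but your hand angles returned to baseline and stayed there after rests.

Read a reliable difference as an effect of earlier exposure on implicit adaptation in this task. Expect the early window to be less informative, since there is very little rotation to adapt to at the start of the ramp.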